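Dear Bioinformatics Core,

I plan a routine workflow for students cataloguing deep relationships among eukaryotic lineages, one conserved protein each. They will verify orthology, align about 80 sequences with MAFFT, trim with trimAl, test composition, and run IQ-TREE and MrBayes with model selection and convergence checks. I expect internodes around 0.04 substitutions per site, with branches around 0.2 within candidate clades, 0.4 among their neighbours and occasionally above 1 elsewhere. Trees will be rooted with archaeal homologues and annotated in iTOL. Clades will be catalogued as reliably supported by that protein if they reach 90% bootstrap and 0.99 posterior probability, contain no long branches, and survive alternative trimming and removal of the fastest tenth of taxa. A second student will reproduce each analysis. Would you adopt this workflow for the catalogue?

A protein passing along an internode of 0.04 acquires little evidence of shared ancestry. As a rough estimate, 400 aligned sites would collect sixteen substitutions, mostly at positions liable to change again. Its descendants then evolve for five to ten times that distance. Slow lineages retain many ancestral residues, while faster neighbours overwrite them and sometimes converge on the same few tolerated amino acids. If the model underestimates that convergence, the faster lineages can be drawn towards each other or the distant archaeal root. The slow lineages are left together, looking like a tidy clade although they are united mainly by having changed less.

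The proposed filters do not exclude this outcome. Such a group contains no long branches precisely because of how it arose. Removing the fastest tenth discards about eight sequences, presumably those above 1 first, while leaving most of the contrast between 0.2 and 0.4, and possibly the long archaeal stem. Alternative trimming preserves that contrast too. A twofold difference will not always mislead, and 90% bootstrap should reject most chance groupings, but bootstrap and posterior values can both reward a consistent bias.

Several other risks are adequately covered. Orthology checks address mistaken gene copies, composition tests catch gross compositional differences, and convergence checks guard against poorly sampled posteriors. Disagreement between proteins is acceptable because each entry concerns only one protein. Reproduction by a second student will catch handling errors, although it will repeat any model bias.

The surviving risk is that some groups of slowly evolving lineages will be catalogued as reliable clades. The gap in the filters is fairly clear, but how often it matters is uncertain. Adopt the workflow with one added requirement: for each candidate, simulate alignments of matching length on plausible trees that lack the clade, retaining the unequal rates and outgroup and allowing site-specific amino acid preferences, then analyse them by the same procedure. If the false clade passes appreciably often, record the real result as unresolved.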